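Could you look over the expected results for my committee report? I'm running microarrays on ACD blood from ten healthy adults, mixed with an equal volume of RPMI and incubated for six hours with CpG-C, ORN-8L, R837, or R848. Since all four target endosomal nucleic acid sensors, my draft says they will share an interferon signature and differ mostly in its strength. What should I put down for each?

Split your predictions by chemistry, because receptor biology overpredicts interferon in this matrix. For CpG-C and ORN-8L, both oligonucleotides, write that IL-1/NF-κB genes such as IL1B, IL6, and CCL3 should dominate. Don't promise even a secondary interferon signature, whatever they do in isolated mononuclear cells. Keep your interferon prediction for the small molecules R837 and R848, adding inflammation for R848.

Tell the committee that findings vary between labs. Before committing the arrays, titrate both oligonucleotides in donor-matched blood and mononuclear cells, measuring inflammatory and interferon genes separately.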